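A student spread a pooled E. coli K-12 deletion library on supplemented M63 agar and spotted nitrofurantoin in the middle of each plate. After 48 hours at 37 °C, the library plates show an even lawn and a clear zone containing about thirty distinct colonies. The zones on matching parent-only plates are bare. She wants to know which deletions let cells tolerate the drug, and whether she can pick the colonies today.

A colony becomes visible after roughly t = log₂(N) × d, where N is the cell number needed and d is the local doubling time. Residual inhibition lengthens d inside the zone, so mutants can trail the lawn. With sulfonamides, the lag requires about a week of incubation.

Nitrofurantoin is not a sulfonamide. For other classes under these conditions, t generally falls within 48 hours, and her colonies are already visible above a clean control. She should pick today, sequence, and call genes found in at least two separate colonies.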